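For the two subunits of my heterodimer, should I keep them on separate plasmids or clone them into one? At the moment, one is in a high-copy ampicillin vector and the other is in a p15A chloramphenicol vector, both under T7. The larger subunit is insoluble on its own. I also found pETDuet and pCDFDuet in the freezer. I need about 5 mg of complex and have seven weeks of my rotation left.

I'd put both into pETDuet. One plasmid keeps the gene dosage matched, and the large subunit probably needs its partner available as it folds. Your current pair should be compatible, though, so test it while you clone. If it gives even 1 mg of purified complex per litre, just grow 6 to 8 litres and skip the rest.

For the Duet construct and first test:

- Put the large subunit in the first site, in frame with the N-terminal His tag, and the small one untagged in the second. Since the large subunit is insoluble alone, what you recover on nickel should be mostly complex.
- Use fresh BL21(DE3) transformants with 100 µg/mL carbenicillin. Grow 50 mL cultures to OD 0.6, cool to 18 °C, and induce overnight with 0.1 or 0.5 mM IPTG.
- Lyse in 50 mM Tris pH 8, 200 mM NaCl, 5% glycerol and 10 mM imidazole, since high salt can separate some complexes.
- Run total, soluble and nickel-eluted samples on a gel. You want both bands eluting together, with the smaller one looking fainter at equal molarity.

If that disappoints, the gel tells you what to change:

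- If the small subunit is scarce, supply an extra copy from pCDFDuet, which is compatible with pETDuet, using 50 µg/mL spectinomycin.
- If the large subunit swamps its partner and aggregates, move it to the lower-copy vector and keep the small one on the higher-copy one. Some in the pellet is fine if you recover enough complex.
- If both are soluble but don't copurify, move the tag to the other end or the other subunit.

Allow two weeks for cloning and sequencing, one for expression tests and two for scaling up through nickel and size exclusion, which leaves two spare. Aim for about 10 mg off the nickel column, as you can easily lose half afterwards. Order the primers today, and insert both genes in one Gibson assembly to save a cloning round.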